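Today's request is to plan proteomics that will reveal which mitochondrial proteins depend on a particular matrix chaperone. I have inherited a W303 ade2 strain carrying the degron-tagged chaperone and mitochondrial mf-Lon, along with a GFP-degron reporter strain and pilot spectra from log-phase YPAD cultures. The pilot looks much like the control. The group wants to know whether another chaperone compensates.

Regrow the cells to adenine exhaustion before interpreting any spectra. In ade2 yeast, mf-Lon removes little or nothing while adenine is plentiful and growth is fast, so our chaperone was probably still there. The pilot cannot support a claim of compensation.

I will inoculate synthetic medium containing 19 mg/L adenine and collect after 16–18 hours at 30°C, with no back-dilution. Protease-free and protease-only controls will get identical treatment. Once the reporter has faded and a blot confirms loss of the chaperone, I can submit samples and ask what depends on it.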